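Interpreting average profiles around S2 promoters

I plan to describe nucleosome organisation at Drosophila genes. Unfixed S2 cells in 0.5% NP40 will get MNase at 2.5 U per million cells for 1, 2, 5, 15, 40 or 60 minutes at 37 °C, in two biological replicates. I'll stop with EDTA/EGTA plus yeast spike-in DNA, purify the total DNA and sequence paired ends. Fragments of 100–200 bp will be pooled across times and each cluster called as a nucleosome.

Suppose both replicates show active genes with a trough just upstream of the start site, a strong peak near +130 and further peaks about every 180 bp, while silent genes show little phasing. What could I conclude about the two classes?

MNase reports protection rather than protein identity, so transcription factors or paused polymerase, both enriched at active promoters, could contribute fragments. To change the interpretation, however, they would have to protect 100–200 bp repeatedly at 180 bp intervals into the gene. Most such footprints are shorter and near the promoter, whereas a peak at +130 followed by that repeat is characteristic of nucleosomes. An occasional promoter cluster may be miscalled, but the array is secure.

Digestion bias does not fully cancel between the classes. Accessible or AT-rich chromatin is released and destroyed earlier, and yeast DNA added at the stop cannot correct for that. Pooling light and heavy digests softens the bias, though peak heights and trough depth still mix occupancy with sensitivity. This could alter amplitudes appreciably, but would hardly create periodicity in one class and erase it in the other.

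The alignment point also differs in meaning. Silent genes may have less precisely defined start sites, and regular arrays with different offsets average to a flat line. Weak phasing therefore need not mean sparse or irregular nucleosomes.

The supported conclusion is that active genes, on average, have a promoter depleted of stable nucleosomes, a well-positioned +1 nucleosome and a downstream array with a repeat of about 180 bp, while silent genes lack comparable positioning relative to their annotated start sites. This is an association with activity, and does not establish absolute occupancy or that transcription causes the arrangement.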